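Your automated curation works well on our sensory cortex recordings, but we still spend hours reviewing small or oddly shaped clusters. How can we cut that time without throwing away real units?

I'd review only the clusters whose classification could change your results.

1. Automatically reject clear artifacts, such as identical waveforms across distant channels.
2. Accept units passing your quality criteria, for example contamination below 10%, amplitude cutoff below 0.1 and presence above 90%. Relax presence if your manipulation silences cells.
3. Keep small, contaminated clusters as multiunit activity without review.
4. Inspect the remainder for 30 seconds each, with waveform, autocorrelogram and amplitude over time on one page. Give narrow, positive or triphasic spikes their own label, since they may be axons. Near layer 4, a slow, widespread second peak in the multichannel average suggests a thalamic axon, though this may not hold everywhere, so confirm by silencing the thalamus if identity matters.

Tune the thresholds on a few sessions you've already curated, then spot-check 5% of rejects. If your conclusions hold with and without the borderline group, you can stop reviewing it routinely.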